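Dear Tomas,

A Hydra biologist would naturally assume that more engulfing cups on cells mean more fluid swallowed. Yet gadolinium multiplies the cups without detectably increasing dye-filled vesicles. Perhaps the cups abort, or perhaps the dye fails to show up.

Microbiologists meet something similar when they call a repeat-containing gene active because its reading frame is intact. A repeat encoding one additional amino acid can, for unknown reasons, leave no detectable enzyme function. Each field is counting a precondition as an accomplishment.

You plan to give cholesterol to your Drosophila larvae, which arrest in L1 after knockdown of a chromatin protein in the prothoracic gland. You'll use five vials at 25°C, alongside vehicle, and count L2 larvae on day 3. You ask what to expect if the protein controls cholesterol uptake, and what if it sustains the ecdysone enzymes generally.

Your count also stops short of the accomplishment. L2 is your cup or intact frame, and later development is the function still unproven. Expect plenty of L2 under either hypothesis, since surplus cholesterol can buy one molt from a weakened pathway, probably through surviving enzyme activity. You might credit uptake in either case.

To locate the defect, look past L2. Add 7-dehydrocholesterol, later intermediates and ecdysone, record stages on day 5, and measure each L3 fraction against ecdysone's. Faulty uptake predicts essentially normal development on cholesterol. Generally reduced enzymes predict increasing rescue along the series. An abrupt jump would instead point to a particular limiting step.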